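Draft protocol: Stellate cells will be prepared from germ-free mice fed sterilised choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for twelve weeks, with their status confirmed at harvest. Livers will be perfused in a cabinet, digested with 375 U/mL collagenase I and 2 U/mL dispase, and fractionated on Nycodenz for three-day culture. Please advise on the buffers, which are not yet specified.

Comments: Poor release from scarred liver would be the usual concern, but these enzyme doses are already about double those for chow. Culturing a diseased organ also raises the possibility of microbes within it, beyond the reach of clean handling. Ordinary CDAHFD mice can give consistently contaminated preparations, probably from gut bacteria entering the liver, and so need antibiotics from digestion onward. That requires an animal with living bacteria, and yours have none. Standard buffers will do.

1. Prepare and filter the solutions without antibiotics.
2. Perfuse with EGTA, digest, spin at 600 g for 15 minutes and remove the fat.
3. Wash in PBS and run the gradient.
4. Retain any droplet-rich, green-autofluorescent cells, which on this diet are fragile and appear to be stellate.
5. Plate with normal aseptic technique.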